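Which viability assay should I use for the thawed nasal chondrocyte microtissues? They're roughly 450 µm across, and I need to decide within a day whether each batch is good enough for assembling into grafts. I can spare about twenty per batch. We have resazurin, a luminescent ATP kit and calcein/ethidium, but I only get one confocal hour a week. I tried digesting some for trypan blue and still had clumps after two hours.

I'd use calcein/ethidium to check each batch's surface, with resazurin as a supporting test. The surfaces become the graft's joints, and dead cells there can leave lasting, matrix-poor seams. At your size, losing the entire outer 10 µm still leaves about 87% viability, so a bulk assay can pass a bad batch.

Matrix that survives two hours of digestion may also resist the ATP kit's lysis buffer, making good tissue look poor. Drop the trypan blue, since it only counts the cells you manage to release.

Let them recover overnight in a low-attachment plate, because readings straight after thawing miss delayed death. Then set up four wells of three microtissues in 100 µL of medium with about 44 µM resazurin, or a tenth volume of commercial reagent. Include medium blanks and three microtissues killed with 70% ethanol and washed well. Incubate for three to four hours, transfer 80 µL to a black plate and read at about 560 nm excitation and 590 nm emission. On the first run, check that the signal rises linearly with time, and photograph the wells so you can correct for size.

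Express the result against a thawed batch that made good grafts, or the same batch before freezing. I'd provisionally pass anything above 70% with a live surface and retest the rest, adjusting the limit as graft outcomes come in. Don't reject on resazurin alone, as it can fall after thawing in viable tissue. Put the remaining five together in a round-bottom low-attachment well at thawing. Sticking by the next day is reassuring, although mature cartilage can take longer.

Thaw the day before your confocal hour, or screen by widefield between slots. Rinse the assayed microtissues well, including the killed controls, and stain for 30 to 45 minutes with about 2 µM calcein AM and 4 µM ethidium homodimer. Image whole ones for the surface. The dyes and light penetrate poorly, so halve a few before staining to see the core, imaging just below the cut face, since the blade kills cells too.

If the rim is dead, thaw another batch and check your washes, because going straight into serum-free medium can cause this, possibly through the sudden protein drop. Wash in warm 90% serum, then five minutes each in 50% and 10%, before going serum-free.

If the resazurin signal is too weak, switch to ATP on single microtissues, using a reagent intended for 3D cultures and crushing them in it to ensure lysis.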